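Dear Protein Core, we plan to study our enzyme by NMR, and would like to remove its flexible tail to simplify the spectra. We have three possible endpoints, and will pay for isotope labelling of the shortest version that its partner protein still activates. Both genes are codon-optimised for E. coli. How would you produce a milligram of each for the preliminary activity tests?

Your choice will rest on how a trimmed component performs, so the surroundings in which we make it matter. Proteins taken out of their assemblies can lose contacts that keep them effective. For example, beads bearing a malaria coat protein can need far more antibody to trigger engulfment by white cells than live parasites do, possibly because the native coat presents the protein better.

An enzyme fragment made alone could give an equally pessimistic reading, leading you to reject a shorter construct that can work. Specifically, a tailless enzyme can bind added partner without becoming active, even though the same pair works when made in one cell. Chaperoning by the partner is the likely explanation, and we don't know how common this is. A trial with full-length protein won't settle it, since that can reconstitute normally.

We would therefore co-express all three truncations, and a full-length reference, with the partner from a dual-expression vector. We'll tag the end opposite the tail, gel filter the complexes and quantify both proteins on a calibrated gel. Please compare them at equal enzyme concentration, with saturating partner, before choosing one to label, bearing in mind that a version needing co-expression would be labelled along with its partner, so a longer one that works on mixing may give simpler spectra.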